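Dear student,

Stir catalase into diluted manuka honey, and bacteria in it may start growing sooner. Since the enzyme destroys peroxide, it is tempting to credit peroxide with the whole difference. However, catalase also softens the effect of methylglyoxal, another antibacterial ingredient, possibly by binding it.

A comparison with and without a reagent captures everything that the reagent does, whatever we bought it for. That brings me to your project.

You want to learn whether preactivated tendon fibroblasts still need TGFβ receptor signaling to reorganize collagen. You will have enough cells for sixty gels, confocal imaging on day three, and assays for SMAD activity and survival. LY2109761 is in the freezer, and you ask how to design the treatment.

The inhibitor is your catalase, and signaling outside SMAD may be your methylglyoxal. The likely error is reversed, though. Catalase removes extra activity, whereas your drug can add some, which you might mistake for lasting, receptor-independent activation.

In dermal fibroblasts, about 2 µM restrains remodeling, while 20 µM provokes it even without TGFβ, in living cells with SMAD fully suppressed. The route involves MEK–ERK and probably begins at another target. For tendon cells I can only suspect the same.

So let the collagen choose your dose. Try 0.25, 0.74, 2.2, 6.7 and 20 µM, added 90 minutes before TGFβ, with equal DMSO throughout. Repeat the series without TGFβ to expose stimulation. Then work at the lowest well-tolerated concentration that blocks SMAD and reduces remodeling without increasing ERK phosphorylation.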